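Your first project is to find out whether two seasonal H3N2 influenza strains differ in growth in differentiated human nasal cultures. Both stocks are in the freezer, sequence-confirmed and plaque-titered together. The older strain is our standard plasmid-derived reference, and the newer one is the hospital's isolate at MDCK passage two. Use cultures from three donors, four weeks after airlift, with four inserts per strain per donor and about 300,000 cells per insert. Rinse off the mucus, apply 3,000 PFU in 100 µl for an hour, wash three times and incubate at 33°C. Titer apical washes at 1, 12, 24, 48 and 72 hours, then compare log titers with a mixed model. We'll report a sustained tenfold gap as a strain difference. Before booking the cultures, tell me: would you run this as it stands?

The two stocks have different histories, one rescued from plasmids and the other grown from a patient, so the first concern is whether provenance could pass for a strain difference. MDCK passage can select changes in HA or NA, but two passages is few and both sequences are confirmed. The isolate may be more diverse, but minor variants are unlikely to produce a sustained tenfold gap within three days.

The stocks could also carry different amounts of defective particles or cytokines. Dilution and washing reduce cytokine carryover, but cannot remove particles that have entered cells. Is the dose low enough to make those harmless? Applying 3,000 PFU to 300,000 cells gives a multiplicity of 0.01, so two plaque-forming particles will rarely share a cell. Interference, however, depends on how many cells receive a defective particle, and a plaque assay does not count those. The figure is reassuring only on the untested assumption that they are scarce.

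Calculation cannot go further. It has been found experimentally that an isolate passaged only twice can grow worse than a plasmid-derived virus at 0.01 and 0.1, yet match it at 0.001. The evidence is narrow and defective particles are only the suspected cause, but such an effect could be reported here as a strain difference, and it would recur in every donor.

The plan should therefore not run as it stands. Both strains should be compared at 300, 3,000 and 30,000 PFU, with three inserts per strain, dose and donor, making 54 in all. The lowest dose should be the primary comparison, provided it infects every insert. A gap that persists across doses supports a strain difference, whereas a deficit confined to the higher doses probably belongs to the stock.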